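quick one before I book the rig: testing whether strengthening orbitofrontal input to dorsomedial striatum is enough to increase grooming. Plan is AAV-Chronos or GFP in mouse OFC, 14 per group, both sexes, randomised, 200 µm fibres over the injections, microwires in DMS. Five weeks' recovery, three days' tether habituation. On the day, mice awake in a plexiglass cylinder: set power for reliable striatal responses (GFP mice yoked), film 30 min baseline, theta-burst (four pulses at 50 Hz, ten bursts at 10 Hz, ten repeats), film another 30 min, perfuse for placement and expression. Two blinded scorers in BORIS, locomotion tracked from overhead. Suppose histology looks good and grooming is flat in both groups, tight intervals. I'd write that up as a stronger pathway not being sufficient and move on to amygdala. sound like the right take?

Flat grooming speaks to sufficiency only if the pathway was actually stronger while the mice were being filmed. Good histology shows that the opsin and hardware were in place, and the initial striatal responses show that light could drive the projection. Neither reveals what the induction did to the synapses.

Each terminal receives four pulses 20 milliseconds apart, with the next burst starting only 40 milliseconds after the last pulse. That is close to a continuous 40 Hz train lasting a second. Chronos is fast enough to follow it, so opsin kinetics are a minor worry. However, sustained glutamate release onto striatal neurons can recruit endocannabinoid signalling and depress subsequent release. Whether these synapses strengthen or weaken depends on dopamine, postsynaptic depolarisation and cell type, none of which is controlled in an awake mouse. Any early potentiation could also fade within minutes as ordinary activity resumes. The second film could therefore capture a pathway that is stronger, unchanged or weaker, and tight behavioural intervals cannot distinguish these states.

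Other concerns carry less weight. Yoked GFP mice account for light, heating and time in the cylinder, habituation limits tether stress, and tracking would reveal locomotion displacing grooming. Illuminating OFC cell bodies recruits other projections too, but that would mainly complicate attributing a positive result to the striatum.

The proposed reading carries a serious risk of dismissing a pathway that was never strengthened. That gap is clear, although the direction of any plasticity is uncertain. Make one addition before booking: use the existing microwires to record responses to sparse, fixed, submaximal test pulses throughout both filming periods, with matching light in GFP mice. If responses stay enlarged and grooming stays flat, report that this degree of strengthening was insufficient over 30 minutes. Otherwise, conclude only that this stimulation pattern did not alter grooming, and keep the orbitofrontal question open before moving to the amygdala.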